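A gene therapist would naturally assume that a cell showing the inserted fluorescent marker also makes the corrective protein. Yet when the marker has its own promoter, it can shine while that protein is almost absent, possibly through interference between promoters. Only staining for the protein reveals the gap.

An insect physiologist meets a similar difficulty when feeding cholesterol to larvae short of moulting hormone. They may manage one moult, probably using leftover enzyme activity, and still develop no further. In both fields, a modest achievement is mistaken for complete restoration.

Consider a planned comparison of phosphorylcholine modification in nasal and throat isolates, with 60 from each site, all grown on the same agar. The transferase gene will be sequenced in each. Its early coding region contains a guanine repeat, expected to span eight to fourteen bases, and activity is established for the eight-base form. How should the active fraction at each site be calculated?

Any calculation from sequence substitutes a prerequisite for a result, and so risks counting cases that meet the first without delivering the second. A preserved frame stands where the marker and the single moult stood, and phosphorylcholine transfer is the full restoration. If a translated but inactive allele is commoner at one site, a real difference could be hidden or a false one created.

Keeping the frame does not guarantee a working enzyme. In one transferase, lengthening the run from eight to eleven adds just a glycine, yet no modification is detectable. The mechanism is unknown, and fourteen cannot be predicted from it. Count otherwise identical eight-base alleles as A, eleven and fourteen as unresolved, U, and the frameshifts as OFF. For each site, report A/60 to (A + U)/60. Resolve eleven and fourteen separately, by assaying denatured protein from several independent isolates against active and frameshifted controls.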